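More T cells in a mouse lymph node might seem to mean a stronger response. But regulatory cells can raise that count while suppressing the response, probably by keeping responders from leaving.

Equal amounts of dye in fly cells can deceive too. Latrunculin A slows dye entry, but also its escape, so treated cells catch up with controls. In each case, departures distort a count taken to measure supply.

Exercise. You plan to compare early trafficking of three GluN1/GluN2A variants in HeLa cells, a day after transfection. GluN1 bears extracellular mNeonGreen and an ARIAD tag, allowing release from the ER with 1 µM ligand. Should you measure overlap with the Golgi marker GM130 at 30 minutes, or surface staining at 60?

Solution. The first option counts occupants of a place with an exit, where brief stays can conceal heavy traffic. The Golgi corresponds to the node or fly cell, and receptors to the T cells or dye. Export could be underestimated, erasing the difference between normal and retained variants.

Prefer surface staining. In HEK293 cells, GluN1/GluN2A can arrive at the surface within an hour without measurably gathering in the Golgi, though nobody knows whether it hurries through, goes around, or travels in small amounts. Results are mixed across laboratories, and HeLa needs its own check. Try both readouts on wild type, alongside GluN1/GluN3A, which does gather there in HEK293 cells. Once surface delivery is confirmed, stain unpermeabilized cells for mNeonGreen at 60 minutes and divide by native fluorescence.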